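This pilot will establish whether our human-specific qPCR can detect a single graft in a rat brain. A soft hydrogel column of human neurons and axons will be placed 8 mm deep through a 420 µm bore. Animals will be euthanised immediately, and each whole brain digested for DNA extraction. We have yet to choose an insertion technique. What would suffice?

Review: Immune clearance would normally worry me, but immediate collection leaves it no time. The plan does send a deformable object through tissue inside a tube, and an open tube can fill from the front. Brain entering the bore can squash a column's contents lengthwise, so studies that need its architecture use a sealed sheath, broken at depth.

Your grafts may well be squashed too. However, a shortened graft contains the same DNA, and digesting the whole brain collects it whatever its shape. The qPCR answer cannot change.

An ordinary open needle will suffice. Load the column, open the dura and descend to 8 mm. Hold the plunger with a stationary arm, retract the needle to leave the graft behind, and collect the brain as planned.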